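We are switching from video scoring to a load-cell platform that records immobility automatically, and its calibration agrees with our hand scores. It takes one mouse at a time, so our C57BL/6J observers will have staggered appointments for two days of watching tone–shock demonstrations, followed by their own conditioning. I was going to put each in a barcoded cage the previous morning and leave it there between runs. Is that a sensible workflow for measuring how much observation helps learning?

An observer's freezing reflects how it has been housed as well as what it has seen, whichever sensor records it. C57BL/6J mice kept alone from a day before observation acquire fear less strongly afterward, even though short isolation is a common way to encourage social interest. Your platform would accurately record that weakened response, and calibration would not reveal the problem.

Link the barcodes to ear or tail marks instead. Maintain the same groups of roughly four for two to four weeks, with demonstrators housed elsewhere. Collect each mouse just before its appointment, leaving the others outside the room so that they cannot learn from distress calls. After the first session, send it home to those companions for the night. After the second, give it only about 15 minutes alone in a clean cage and start testing. Handle your tone-only controls the same way.

Support for the housing effect is still narrow, and its cause is unknown. To measure the cost on your rig, vary housing and observation independently and test whether the observation benefit depends on housing.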